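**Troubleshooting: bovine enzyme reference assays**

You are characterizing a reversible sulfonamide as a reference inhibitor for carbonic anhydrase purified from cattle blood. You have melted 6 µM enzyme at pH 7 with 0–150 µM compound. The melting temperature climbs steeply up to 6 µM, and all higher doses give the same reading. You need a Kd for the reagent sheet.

Force the ligand-depletion fit through the ligand-free melting temperature and the first saturated point, here 6 µM. Plot higher doses without fitting them. Equilibrium theory expects a continued rise, so fitting the plateau can understate affinity tenfold or more. Very slow dissociation may explain the flattening.

This remedy has little validation, so repeat at pH 5, where binding weakens, using that condition's unfolding parameters. Divide each Kd by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)), where pKs and pKz are the sulfonamide and zinc-bound water pKa values. Unless these intrinsic constants agree within about twofold, label the estimate unconfirmed.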